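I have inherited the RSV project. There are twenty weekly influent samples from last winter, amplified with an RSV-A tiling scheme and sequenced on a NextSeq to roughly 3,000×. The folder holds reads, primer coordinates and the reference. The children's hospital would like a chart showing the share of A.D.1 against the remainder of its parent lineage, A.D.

What matters most is what I fit. Last winter's viruses carry mutations beyond their lineage roots, possibly shared with neighbors, so single barcodes could move abundance across this boundary despite good depth and tight bootstraps. I will fit haplotypes with WEPP and total them last.

1. I need a complete, lineage-labeled RSV-A mutation-annotated tree covering that winter, with inferred ancestors.
2. I mask bases under Phred 20 and alleles under 0.5%, and group haplotypes that differ only where coverage is absent.
3. Reads are placed by parsimony, each weighted by 1/[(1 + mismatches) × number of equally good placements].
4. A node's score is its summed read weights times the square root of the genome fraction those reads cover. I take the best, subtract its reads from other scores, and continue for up to 300 nodes.
5. Neighbors expand this to about 5,000 candidates. I fit proportions by minimizing depth-weighted absolute allele frequency errors.
6. Haplotypes under 0.5% merge into their nearest candidate, rarest first, before refitting. Dropping them all at once could erase a real cluster.
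7. I add neighbors within two mutations of survivors, then fit and prune until stable, for ten rounds at most.
8. I sum into A.D.1 with all its descendants, and the remaining A.D. If indistinguishable haplotypes straddle them, I must pool them.

I will flag alleles with a weighted residual over two standard deviations from the mean, depth above 60% of average, and error exceeding half the observed frequency. These suggest missing variants, poor selection or artifacts.

Wanting over 25× per haplotype puts my practical floor near 1%, ideally with median Phred of at least 38. RSV's sparser tree may shrink the benefit, so I will simulate known mixtures of real genomes and compare my chart with local patient sequences, allowing about a week's lag.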